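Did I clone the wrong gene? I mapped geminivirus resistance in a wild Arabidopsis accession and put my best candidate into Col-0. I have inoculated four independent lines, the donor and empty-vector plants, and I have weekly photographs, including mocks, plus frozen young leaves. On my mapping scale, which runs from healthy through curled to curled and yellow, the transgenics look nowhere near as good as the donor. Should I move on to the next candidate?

Rescore first. One gene can cut viral DNA tenfold or more and suppress yellowing while curling barely changes, so your scale may hide real protection. Give each plant separate, blind 1–5 scores for yellowing and curling, using its line's mocks as reference. Compare each symptom with the empty-vector plants, and run viral qPCR on those leaves. If independent lines repeatedly show less virus and at least one milder symptom, you have resistance, even without matching the donor. Evidence for this split is narrow, so check which symptom follows your viral loads.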